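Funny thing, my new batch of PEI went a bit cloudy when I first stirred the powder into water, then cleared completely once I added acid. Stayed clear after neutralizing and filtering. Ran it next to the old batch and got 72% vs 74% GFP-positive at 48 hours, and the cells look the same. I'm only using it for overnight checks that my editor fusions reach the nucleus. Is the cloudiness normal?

Yes, that's normal. Linear PEI dissolves poorly in plain water until acid protonates its amines, so it starts cloudy and then clears. Yours stayed clear, and 72% versus 74% is within ordinary well-to-well variation, so the batch is fine for your localization checks. Use it at the same ratio as the old one.

A little care in storage will keep it that way:

- Freeze most of it in small aliquots at -20 or -80 °C.
- Keep a working aliquot at 4 °C for up to a month or two, rather than refreezing it.
- If a precipitate appears on thawing, warm it to 37 °C and mix until clear.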